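Anyone using a zebrafish macrophage reporter would assume that the glowing cells are macrophages. At larval tail wounds, however, mpeg1:mCherry also marks some neutrophils, another immune cell, so a drug that blocks only neutrophils can seem to reduce macrophages. A shared label transfers one population's changes to another.

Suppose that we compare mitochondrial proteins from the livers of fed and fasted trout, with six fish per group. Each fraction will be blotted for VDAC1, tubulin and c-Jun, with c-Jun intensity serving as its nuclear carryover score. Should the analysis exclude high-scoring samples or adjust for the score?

Both options assign an entire signal to one source, so any second contributor inflates it. Here c-Jun is the reporter, nuclei are the macrophages, and mitochondria may be the neutrophils. Exclusion could waste clean samples, while adjustment could erase a real effect of fasting.

In some human cells, including HepG2, c-Jun and Jun-D are also mitochondrial, so their bands cannot establish nuclear contamination. Trout may or may not behave alike. Because a blot cannot separate contributors as a microscope can, replace the score.

1. Blot 20 µg per fraction for histone H3, confirming a strong band in trout nuclei.
2. Retain samples with enriched VDAC1, faint tubulin and negligible H3 on long exposure.
3. Repeat clearly H3-positive preparations with gentler homogenization, and make no adjustment for c-Jun.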